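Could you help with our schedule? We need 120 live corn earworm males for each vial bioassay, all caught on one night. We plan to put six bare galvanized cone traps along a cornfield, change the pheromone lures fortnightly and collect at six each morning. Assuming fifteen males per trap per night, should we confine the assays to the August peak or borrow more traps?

Your arithmetic treats catch per trap as fixed by the bait and the number of insects around. But a flier tracking an odor can use its eyes too, and may enter an inconspicuous target less often. Dull metal against corn leaves offers little to see, so a calendar built on that catch could exclude perfectly usable weeks.

Earworm males seem to steer partly by brightness at night, and white-wrapped cones outcatch bare ones. Cover each cone and collector with separate pieces of white cheesecloth, keeping the entrance and funnel clear. A modest gain of about 1.4-fold would take your assumed 90 males to roughly 125, which leaves little margin for deaths. Much larger gains occur, but you can't schedule around them.

Before booking dates, run three wrapped and three bare traps in pairs with identical lures, exchanging places nightly. Compare shares of each pair's catch, and check survival. Then set the dates and trap numbers from the live yield of the wrapped traps.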